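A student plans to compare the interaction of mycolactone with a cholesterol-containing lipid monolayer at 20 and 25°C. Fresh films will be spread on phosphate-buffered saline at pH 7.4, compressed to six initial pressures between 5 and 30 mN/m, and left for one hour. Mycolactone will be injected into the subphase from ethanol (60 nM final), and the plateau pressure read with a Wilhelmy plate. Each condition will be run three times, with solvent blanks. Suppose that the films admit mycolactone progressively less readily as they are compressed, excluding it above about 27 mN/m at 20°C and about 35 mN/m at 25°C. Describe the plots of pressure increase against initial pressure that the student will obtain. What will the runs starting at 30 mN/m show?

Let's put initial pressure on the horizontal axis and pressure increase on the vertical. A loose film admits mycolactone readily and gives a large rise, while a tighter film gives less. Where the rise reaches zero, we have the exclusion pressure.

If we ended up misled despite clean solvent blanks, where would we look? The blanks contain no mycolactone, so they cannot tell us whether this hydrophobic molecule aggregates on leaving the ethanol. To distort our comparison, aggregates would have to hold much of the dose throughout the run, or insert differently at the two temperatures. But 60 nM is only about 45 micrograms per litre, which is very dilute for a molecule with several hydroxyl groups. Any clusters at the needle should tend to disperse, and we read the plateau rather than the initial rate. Aggregation is therefore unlikely to change these plots, although pressure alone cannot prove that the inserting species is a monomer.

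We should also check our range against the two limits. The 27 mN/m limit lies inside it, so a point beyond that limit would bias a straight-line fit if we included it. The 35 mN/m limit lies outside, but a 5 mN/m extrapolation is modest, and the highest-pressure runs test the difference directly.

So we draw two descending, roughly straight lines, one meeting the axis near 27 mN/m at 20°C and the other extrapolating to about 35 mN/m at 25°C. The warmer line lies higher at high pressures, although the intercepts alone don't fix the slopes. Starting at 30 mN/m, the 20°C films will show essentially no rise beyond the blank, and we leave that point out of the descending fit. The 25°C films will show a small positive rise, roughly one-sixth of that seen from a 5 mN/m start if the line is straight.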